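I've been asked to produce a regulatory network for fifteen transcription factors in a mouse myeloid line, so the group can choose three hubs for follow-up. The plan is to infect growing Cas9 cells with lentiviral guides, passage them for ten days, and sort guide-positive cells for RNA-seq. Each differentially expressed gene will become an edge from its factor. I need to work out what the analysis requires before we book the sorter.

Ten days of division in uncloned pools is what catches my eye. A knockout signature can be over by then: Gata3's is plain on days 3–5 in mouse Hoxb8-FL progenitors and absent from day 7. If any of our factors behave that way, I'll draw a real hub with hardly any edges, and the ranking will partly reflect whose response lasts longest.

I can't assume all fifteen will do this. Its generality is unresolved, and experience varies from lab to lab. But network fitting won't restore changes missing from the RNA, so I have to deal with it at the bench.

I'll ask for day 4 sorts, with day 2 as a reasonable slot for essential factors. We'll keep the cultures for a day 10 comparison, taking safe-locus controls and deep-sequencing the cut sites each time. Any factor that looks silent on both dates gets a protein check before I rank it low.

I'll draw edges from the early samples, and admit day 10 data only where the response has kept its strength.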